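To learn whether a mutation hampers immune cell movement, researchers often inflame a mouse's abdominal cavity and count the macrophages there days later. Yet poorly moving cells can give a normal count, possibly because they are slow both to arrive and to leave.

The difficulty applies to any census. The same population can be maintained by heavy traffic or by almost none.

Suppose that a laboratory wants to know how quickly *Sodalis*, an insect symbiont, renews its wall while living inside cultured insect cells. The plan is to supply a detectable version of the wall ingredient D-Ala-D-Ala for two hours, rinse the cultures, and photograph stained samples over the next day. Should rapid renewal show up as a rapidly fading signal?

The wall corresponds to the cavity, and the labeled molecules to the macrophages. Rinsing is meant to end arrivals, but it may leave a supply inside the cells. If so, total fluorescence could hold steady while individual bacteria dim through division, and a busy wall would be declared stable.

This happens in *Chlamydia trachomatis*, which goes on incorporating retained probe even when flooded with the unlabeled ingredient. Whether *Sodalis* does so needs testing, since a bacterium with a complete wall may truly renew it slowly.

The test needs a fast, reversible drug that prevents labeling when given with the probe. MP265 at 125 µM works in *Chlamydia*, though other species may need a different blocker. After rinsing, compare total fluorescence per infected cell with and without drug, sampling closely through the first hour and hourly thereafter, and confirm that the bacteria survive. Faster fading under the drug would suggest concealed turnover. In extra cultures, withdraw it after an hour and look again 30 and 60 minutes later. If the signal comes back with no fresh probe, a reservoir is feeding the wall.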